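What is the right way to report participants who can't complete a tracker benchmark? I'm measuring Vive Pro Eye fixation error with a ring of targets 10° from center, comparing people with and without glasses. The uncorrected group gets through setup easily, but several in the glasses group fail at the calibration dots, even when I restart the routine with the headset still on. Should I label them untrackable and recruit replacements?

Take the headset off and look inside before replacing anybody. Their glasses may have folded the light-blocking flaps onto the lenses, blocking the eye tracker's illuminators. The display can look perfect meanwhile, and restarting software moves no rubber.

Push the flaps down, ease the headset back on without catching them, and recalibrate. Have it warmed up too, since fog also disrupts tracking. Glasses wearers generally pass after this, but controlled evidence is lacking, so record who still fails. Keep your groups separate, because even careful fitting leaves accuracy and precision worse with glasses.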